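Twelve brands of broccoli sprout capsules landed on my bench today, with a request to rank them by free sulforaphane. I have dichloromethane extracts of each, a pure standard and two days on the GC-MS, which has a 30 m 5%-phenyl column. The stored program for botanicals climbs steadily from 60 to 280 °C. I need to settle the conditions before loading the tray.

That climb worries me, because sulforaphane can decompose during its minutes in a hot column. I'll hold the oven at 150 °C until it has fully eluted, then bake out. A 225 °C inlet split 20:1 costs under 1%, and the transfer line can stay at 290 °C.

Using the standard, I'll trace the product, 3-butenyl isothiocyanate (m/z 113), throughout the run. Column loss makes a broad hump just before sulforaphane, which I'd miss by checking only the product's early peak. Evidence on its size is thin, so I'll compare both programs.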